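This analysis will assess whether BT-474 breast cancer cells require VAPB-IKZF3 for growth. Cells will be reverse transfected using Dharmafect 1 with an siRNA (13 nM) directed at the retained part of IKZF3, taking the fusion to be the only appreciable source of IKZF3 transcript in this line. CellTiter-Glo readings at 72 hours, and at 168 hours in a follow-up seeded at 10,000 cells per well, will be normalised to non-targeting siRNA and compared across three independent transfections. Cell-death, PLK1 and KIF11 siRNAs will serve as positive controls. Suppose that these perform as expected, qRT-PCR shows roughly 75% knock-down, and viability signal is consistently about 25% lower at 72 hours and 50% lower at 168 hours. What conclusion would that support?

I picture a BT-474 cell settling among transfection complexes, losing fusion transcript over the first day or two, and then gradually losing the protein. Its control neighbours experience the same lipid and handling, so those stresses largely cancel.

Is it still knocked down, with room to grow, on day seven? These cells double slowly, roughly every two to three days, so the siRNA is diluted only modestly and 10,000 cells become perhaps 50,000 to 100,000. Crowded controls or recovering expression would tend to shrink the gap, so neither explains it. Signals of 75% and then 50% fit a sustained growth disadvantage.

I also wonder whether the siRNA silences something else. A dose of 13 nM limits that risk without removing it, and the positive controls only establish delivery and assay response. An independent siRNA, ideally across the junction, or a rescue would secure the attribution.

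Taking the fusion as the only appreciable IKZF3 source, I would conclude that the result supports VAPB-IKZF3 contributing to normal BT-474 growth or viability, with that specificity check as the next step. Partial knock-down and an ATP readout cannot establish absolute dependence or distinguish slower division from death.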